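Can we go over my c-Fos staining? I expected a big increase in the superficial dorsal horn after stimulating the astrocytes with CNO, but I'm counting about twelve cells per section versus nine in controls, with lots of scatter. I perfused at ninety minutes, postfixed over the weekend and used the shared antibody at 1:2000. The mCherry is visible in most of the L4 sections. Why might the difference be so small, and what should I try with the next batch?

I'd suspect the staining first, since a weekend in fixative can mask c-Fos and the shared antibody may be weak at 1:2000. Ninety minutes is a sensible interval, so keep it. These are the causes I'd consider, in order:

1. Weak detection may be hiding positive nuclei. On spare sections, compare 1:500, 1:1000 and 1:2000 for 48 hours at 4°C, with and without citrate retrieval (pH 6, 80°C, 20 to 30 minutes). Use a fresh aliquot if possible. Retrieval can quench mCherry, so recover it with anti-RFP.

2. Patchy expression may be diluting the effect. Visible mCherry doesn't guarantee coverage of laminae I and II, so compare counts inside and outside the transduced area. Average five or six matched sections per animal, counted blind.

3. Astrocyte activation may sensitize neurons without making them fire much. In that case, a large increase would need sensory input, such as gently brushing the paw for ten minutes, starting right after CNO, when touch seems to matter most. Treat controls identically and perfuse 90 minutes after CNO. If you dosed under anesthesia, losing that early input may have shifted c-Fos from excitatory toward inhibitory neurons, at least in rats. A Pax2 costain will identify the inhibitory ones.

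4. CNO may not have activated the astrocytes adequately. Make it fresh and confirm hypersensitivity on a separate day, because testing can itself induce c-Fos.

The quickest way to separate these is to costain existing sections for c-Fos, NeuN and SOX9 alongside known positive tissue, ideally fixed just as long. Activated hM3Dq astrocytes usually express c-Fos themselves. A weak positive control points to staining, while a good control with negative astrocytes points to dosing or expression. Positive astrocytes with few positive neurons suggest that the small neuronal response is real.

For the next batch, postfix for four hours to overnight at 4°C, then leave the cords in 30 percent sucrose over the weekend. Habituate the animals to handling, dose them awake, run CNO with and without brushing in both groups, and include one hindpaw capsaicin animal as your positive control. If c-Fos remains equivocal, try pERK, perfusing about five minutes after the paw stimulus.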